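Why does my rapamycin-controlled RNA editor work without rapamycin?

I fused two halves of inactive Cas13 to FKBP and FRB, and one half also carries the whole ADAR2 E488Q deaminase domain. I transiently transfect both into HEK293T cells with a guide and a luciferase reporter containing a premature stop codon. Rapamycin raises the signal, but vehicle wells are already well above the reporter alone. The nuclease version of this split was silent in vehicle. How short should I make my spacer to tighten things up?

Best answer: Compare deaminases before trimming anything. Rapamycin controls only recruitment, and overexpressed hyperactive ADAR2 can repair a stop codon unguided. The guide usually adds little, so shortening it may leave most of your leak.

Transfect the reporter with just the deaminase-bearing half, keeping its expression unchanged. Subtract the reporter-only signal from both this reading and your vehicle reading. If the first remainder approaches the second, test wild-type ADAR2 against hyperactive variants. Keep the best rapamycin-to-vehicle ratio that still edits enough. Don't count on E488Q/T490A being quiet, since it can raise both signals.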